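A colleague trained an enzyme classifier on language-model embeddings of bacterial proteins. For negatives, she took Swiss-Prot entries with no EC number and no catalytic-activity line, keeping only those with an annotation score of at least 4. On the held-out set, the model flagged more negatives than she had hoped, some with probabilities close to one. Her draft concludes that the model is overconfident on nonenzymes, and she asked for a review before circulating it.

Counting every flagged negative as a mistake is customary, but it assumes that two empty fields prove a protein is noncatalytic. The annotation score only measures how much is recorded, and catalysis may appear elsewhere in the entry. A model that recognizes those enzymes is penalized for being right.

She should hide the predictions and grade all negatives by name, family, Gene Ontology terms and cautions in the newest release. After screening for inhibitors, pseudoenzymes and noncatalytic subunits, she should assign "enzyme" for explicit catalytic annotation, "likely enzyme" for name or family evidence, "nonenzyme" for a recognized noncatalytic role without catalytic evidence, and "uncertain" otherwise.

The draft then needs each held-out grade's size, mean probability and fraction flagged. Her original figure should be described as positive calls among proteins lacking enzyme annotation. Beside it belongs the rate on supported nonenzymes, with and without the uncertain group.

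Calls enriched in the two enzyme grades point to label errors, while calls on supported nonenzymes are probably real mistakes. Confidence alone cannot separate them, so her conclusion must wait.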